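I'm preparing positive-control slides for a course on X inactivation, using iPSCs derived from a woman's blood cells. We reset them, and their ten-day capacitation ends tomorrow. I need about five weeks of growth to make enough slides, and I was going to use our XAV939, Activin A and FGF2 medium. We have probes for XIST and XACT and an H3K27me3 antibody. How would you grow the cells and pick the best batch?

An inactive X carries an XIST cloud over an H3K27me3 domain, and both fade away when its silencing erodes. Pick the batch with the fewest nuclei missing both. Two XACT spots alone are acceptable, since that transcript can outlast the onset of inactivation.

Above all, grow the cells in E8. Your planned medium loses XIST sooner, even though it keeps Wnt inhibited, so your positive controls could turn negative. E8 only buys time, and the evidence is sparse, so fix early and compare against a slide made tomorrow.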